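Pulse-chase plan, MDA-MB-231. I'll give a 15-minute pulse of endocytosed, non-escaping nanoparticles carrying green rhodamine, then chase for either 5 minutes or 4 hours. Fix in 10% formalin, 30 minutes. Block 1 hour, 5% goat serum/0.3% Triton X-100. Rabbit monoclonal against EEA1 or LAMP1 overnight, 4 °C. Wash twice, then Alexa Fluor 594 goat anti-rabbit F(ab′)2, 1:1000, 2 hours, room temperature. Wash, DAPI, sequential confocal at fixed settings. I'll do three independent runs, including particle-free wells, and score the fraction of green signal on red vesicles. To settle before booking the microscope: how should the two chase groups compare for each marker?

I'll start with the timing. After the short chase, particles have been inside for about 5 to 20 minutes, when much endocytosed cargo is in early endosomes. Four hours is ample for delivery to late endosomes and lysosomes, and these particles cannot escape that route into the cytosol.

Could the secondary create false red vesicles? It would have to produce bright puncta rivalling the real markers. With goat serum blocking, a 1:1000 dilution and no Fc region, I'd expect only faint background, even after two washes. That would be similar in both groups and couldn't produce opposite trends for the two markers. A no-primary well would reveal it.

I also wonder what Triton does besides opening cells. It removes lipids, but both markers normally remain stainable after thirty minutes of formalin. It could also extract dye that is only loosely trapped in the particles, whereas attached or securely enclosed dye should survive. Moderate loss would mostly dim the images, because the score is a fraction of the remaining green. Loss would need to be nearly complete or strongly compartment-specific to erase the comparison. Nothing stated points to that, although for a noncovalent label I'd look at one well before and after Triton.

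I expect EEA1 overlap to be higher after the 5-minute chase and low at 4 hours, with LAMP1 overlap low at 5 minutes and clearly higher at 4 hours. Neither will reach 100%, and the LAMP1 compartment includes late endosomes as well as lysosomes. I'd book the microscope.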